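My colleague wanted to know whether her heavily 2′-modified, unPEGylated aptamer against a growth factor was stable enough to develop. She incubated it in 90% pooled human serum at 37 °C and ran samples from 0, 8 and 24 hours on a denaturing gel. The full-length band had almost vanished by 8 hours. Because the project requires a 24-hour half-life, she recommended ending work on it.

That rejection is premature. Half-lives can vary over tenfold among human sera, and this pool might fail an approved drug's oligonucleotide too. She should repeat the incubation in at least three separate sera that have not been heat-inactivated, with unPEGylated pegaptanib oligonucleotide alongside, sampling from 5 minutes through 24 hours. Within each serum, she should divide her aptamer's half-life by the benchmark's. A ratio of one or more in the most reactive serum, with adequate survival in ordinary sera, is a reasonable though unvalidated basis for continuing.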